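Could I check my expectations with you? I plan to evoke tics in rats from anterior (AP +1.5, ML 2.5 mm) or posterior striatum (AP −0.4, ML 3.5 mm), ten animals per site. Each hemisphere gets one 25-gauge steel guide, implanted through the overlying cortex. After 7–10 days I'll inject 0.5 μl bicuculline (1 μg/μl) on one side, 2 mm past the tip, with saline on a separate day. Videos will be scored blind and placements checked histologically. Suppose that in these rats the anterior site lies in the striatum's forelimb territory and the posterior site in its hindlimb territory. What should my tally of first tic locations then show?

If I imagine this map proving wrong despite quiet saline sessions and good placements, I look to the cortex. The guides cross different sensorimotor regions, so their damage varies with injection site. Could that choose the limb? Saline would reveal tics caused by damage alone, but not a bias expressed only under bicuculline. Still, a track about half a millimetre wide, healed for a week, would have to override the somatotopy of the striatal patch being disinhibited. That seems unlikely, since it spares most of a limb's cortical representation.

The other step I can't see is reflux. Bicuculline reaching motor cortex can cause focal jerks, and neither saline nor tip histology would reveal that route. However, enough of just 0.5 μl would have to climb 2 mm to the guide tip and act before the concentrated striatal deposit did. With slow infusion and the injector left in briefly, I would expect that only occasionally.

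I therefore expect your tally to show mostly forelimb first tics after anterior injections and mostly hindlimb first tics after posterior ones, contralateral to the injection and starting within minutes. Allow for a few nonresponders or head and mixed onsets, with essentially no tics after saline.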